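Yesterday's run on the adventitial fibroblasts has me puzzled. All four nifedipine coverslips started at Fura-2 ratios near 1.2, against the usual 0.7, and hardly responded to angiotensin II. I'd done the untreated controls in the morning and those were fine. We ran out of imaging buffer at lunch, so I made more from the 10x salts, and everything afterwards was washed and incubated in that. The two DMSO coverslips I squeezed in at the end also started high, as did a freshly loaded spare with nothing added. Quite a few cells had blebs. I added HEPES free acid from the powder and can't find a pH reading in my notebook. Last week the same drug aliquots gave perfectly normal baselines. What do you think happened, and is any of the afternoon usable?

The new buffer is almost certainly responsible, most likely because its pH was never adjusted. HEPES free acid leaves a saline at roughly pH 5 to 5.5, and prolonged incubation in that could explain the blebs, high ratios and lost responses. Your untreated spare also started high, which clears nifedipine and DMSO.

Measure the pH of whatever is left. If it's near 7.4, check osmolality (about 280 to 310 mOsm/kg) for a dilution error, then whether glucose, calcium and magnesium went in correctly, since 10x stocks often omit them. If there's none left, remake a little the same way and measure that.

I wouldn't use any of the afternoon data. Subtracting the baseline won't correct for injured cells, and the weak responses can't be read as nifedipine block. Record the exclusion for the whole buffer batch. The morning controls are valid, but shouldn't serve as the comparison for another day's drug treatment.

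Make fresh buffer and bring it to pH 7.4 with NaOH at your working temperature. Check that one untreated coverslip starts near 0.7 and responds to angiotensin II, then alternate DMSO and nifedipine coverslips, keeping the time from loading to imaging constant. If baselines still climb later in the day, look at how long the cells are waiting outside the incubator.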